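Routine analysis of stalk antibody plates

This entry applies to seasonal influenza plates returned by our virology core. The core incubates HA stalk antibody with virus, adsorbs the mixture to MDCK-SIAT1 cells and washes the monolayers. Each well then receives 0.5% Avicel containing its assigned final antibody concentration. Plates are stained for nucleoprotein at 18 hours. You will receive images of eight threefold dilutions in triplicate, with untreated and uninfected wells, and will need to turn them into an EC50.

A wash after adsorption can make a stalk antibody appear weak when the overlay that follows lacks antibody, because infected cells can then seed foci unopposed. The core supplies antibody again in the Avicel, so exposure continues through replication. The standard analysis applies, with no correction or extra experiment.

1. Inspect the controls. Uninfected wells should be clear, and untreated wells in a 24-well plate should hold about 30 to 60 foci. Sparse wells give noisy percentages, while crowded foci merge and are undercounted.
2. Count clusters containing at least five infected cells. Apply this cutoff to every image and do not adjust it after seeing the results. It determines whether an infection that failed to spread is scored as inhibited.
3. Average the untreated counts on each plate. Using the plate's own controls keeps differences in inoculum from being mistaken for antibody effects.
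4. Convert every treated count to percent inhibition with 100 × (1 − treated foci / mean untreated foci). Keep the replicates separate so that their scatter remains visible.
5. Fit a sigmoidal curve against log antibody concentration, and record the EC50 with its confidence interval. A fit draws on the whole series and is less sensitive to one odd well than choosing the nearest dilution.
6. Confirm that the measurements fall on both sides of 50% inhibition. If they do not, report the EC50 as above or below the tested range and request a shifted series, since an extrapolated value is unreliable.
7. Record the virus, cell line, incubation time and five-cell cutoff, and describe antibody exposure as continuous. Readers need these details to judge whether another laboratory's value is comparable.

If the controls and fit are sound, accept a high EC50 as weak activity against that virus under these conditions.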